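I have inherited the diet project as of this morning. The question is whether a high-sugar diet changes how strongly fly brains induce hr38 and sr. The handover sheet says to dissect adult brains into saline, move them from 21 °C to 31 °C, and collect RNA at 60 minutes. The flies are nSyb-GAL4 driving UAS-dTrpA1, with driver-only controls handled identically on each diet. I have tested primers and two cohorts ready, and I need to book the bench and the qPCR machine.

Is an hour enough for brains in a dish? It would be too short if I were depolarizing them with high KCl, where the markers are still weak at that point and I would wait about 90 minutes. But my stimulus is dTrpA1 activation, and thermogenetic firing induces these genes within the hour even in dissected tissue. I therefore have no reason to alter the sheet. I will lyse at 60 minutes, normalize to the warmed driver-only brains on each diet, and compare the resulting fold changes.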